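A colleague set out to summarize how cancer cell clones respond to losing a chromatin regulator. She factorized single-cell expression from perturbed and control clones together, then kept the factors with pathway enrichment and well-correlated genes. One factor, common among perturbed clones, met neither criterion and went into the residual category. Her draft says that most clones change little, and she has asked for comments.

That conclusion may omit the commonest response. If each cell switches on a different handful of genes, NMF can collect them in a factor that fails both of her filters.

She should restore it and ask two questions. First, do its cells resemble each other? She can measure their median pairwise Pearson correlation using the top 20 genes and the top 5% of cells with nonzero usage. Second, are clones that use it more scattered? For clones with at least 20 cells, she should take the Spearman correlation between median usage and median distance to the clone centroid in 30 principal components.

Both numbers need a reference, because NMF also finds factors in noise. Thirty refits at the same rank, with each gene independently permuted, provide one. Unusually low similarity and unusually high correlation with dispersion suggest a variability axis, provided they survive depth matching and hold among perturbed clones. She should seek corroboration, such as ATAC peak entropy, before adopting that label. A factor that follows quality is technical, and mixed evidence leaves it unresolved.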